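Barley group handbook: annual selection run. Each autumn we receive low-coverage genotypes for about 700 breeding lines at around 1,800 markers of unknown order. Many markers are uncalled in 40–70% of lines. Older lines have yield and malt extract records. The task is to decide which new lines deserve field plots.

1. Retain markers with up to about 70% missing, since removing them usually costs information.
2. Combine old and new lines and omit phenotypes. Relatives inform each other, while trait data would leak into validation.
3. Save a mean-filled matrix as the baseline.
4. On a copy, regress each marker's observed calls on the other markers with a 100-tree random forest, least missing first, and update its gaps without rounding. Repeat for at most ten passes. If sum((new − old)²)/sum(new²) rises, stop and use the previous pass, because the updates have stopped settling.
5. Never reject this matrix because median masked-call R² is near zero. Prediction draws on relationships across all markers, and forests tend to help most at the high missingness that makes recovery worst.
6. Make the choice by predicting each trait from both matrices on identical, repeated folds. This step matters most, as gains vary by trait and can be absent. Score two-row and six-row material separately too, because structure inflates pooled accuracy.
7. Label imputed calls as estimates. Good predictions do not verify individual genotypes.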